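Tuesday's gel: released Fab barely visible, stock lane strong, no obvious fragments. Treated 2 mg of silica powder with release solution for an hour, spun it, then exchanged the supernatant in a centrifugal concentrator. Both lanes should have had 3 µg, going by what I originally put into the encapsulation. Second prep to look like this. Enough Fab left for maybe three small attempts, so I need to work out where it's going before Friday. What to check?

My best bet is that much of the Fab was never captured, followed by incomplete release and loss in the concentrator. First check your calculation, though: if 2 mg was only part of the batch, scale the expected Fab accordingly.

Use leftover powder and any saved fractions for one gel, loading equivalent proportions beside 3 µg of stock.

1. Run the encapsulation supernatant and washes. Fab here means poor capture, which can happen even with plenty of precipitate. Check its calculated pI. For a basic Fab, try low-salt 50 mM Tris at pH 7, since capture favours positively charged protein. If the pI is around 7 or below, try 50 mM glycine at pH 7.4 instead, watching the pH because it barely buffers there. It may not suit every protein, so check the supernatant again.

2. Run the pellet left after release, washed and heated in SDS sample buffer. A band means incomplete release, and a sizeable pellet is itself suspicious. Use fresh release solution, about 2 mL per mg, and mix for longer. If it's acidified fluoride, check it's at pH 3 to 4 and use HF precautions.

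3. Compare neutralised release supernatant with the retentate and flow-through. Fab in the flow-through means a leak or too large a cutoff, so use 10 kDa. If it simply disappears, suspect adsorption or aggregation and switch to a desalting spin column.

If you kept no fractions, spend one attempt collecting them all, with volumes recorded. Use silver stain for those too dilute for Coomassie. That leaves one attempt for the fix and one to confirm it.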